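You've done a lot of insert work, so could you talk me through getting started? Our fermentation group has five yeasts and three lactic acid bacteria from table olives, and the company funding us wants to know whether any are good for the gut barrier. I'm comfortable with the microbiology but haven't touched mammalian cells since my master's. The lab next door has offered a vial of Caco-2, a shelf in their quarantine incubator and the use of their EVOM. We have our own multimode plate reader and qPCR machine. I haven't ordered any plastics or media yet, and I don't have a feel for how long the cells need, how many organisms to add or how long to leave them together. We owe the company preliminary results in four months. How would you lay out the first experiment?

I'd screen all eight strains on 21-day Caco-2 monolayers, asking first whether they're tolerated and then whether they protect against damage. Use transepithelial electrical resistance (TEER) for the bacteria, but judge the yeasts by dye leakage. Live yeast can raise TEER for roughly the first six hours, possibly by piling up on the cells, even while junctions are opening, so a useless or harmful strain could look beneficial.

Allow a month for expansion and mycoplasma testing, a month for differentiation and a pilot, and six weeks for three independent runs, seeded a week apart, leaving a fortnight spare.

Order about 300 PET inserts (24-well, 0.4 µm pores), T75 flasks, trypsin, Lucifer yellow and high-glucose DMEM with glutamine, 10% fetal bovine serum and nonessential amino acids. Grow the cells at 37 °C in 5% CO2, split at 70 to 80% confluence and freeze backups early. Ask your neighbours to supervise your first splits and confirm that live yeast is allowed in their incubator.

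Seed about 30,000 cells per insert, with 0.2 mL above and 0.6 mL below, and feed three times weekly without antibiotics. Check every insert's TEER before use. Subtract a cell-free blank from each reading and multiply by membrane area, looking for a plateau above roughly 300 Ω·cm².

For the pilot, add washed organisms to the upper chamber in medium with 25 mM HEPES. Try bacteria at 10⁷ and 10⁸ CFU/mL and yeasts at 10⁶ and 10⁷, in duplicate. Read TEER at 0, 3, 6 and 24 hours, always at the same temperature, measuring controls first and disinfecting and rinsing the probe between strains. Check the final pH, because acidification can make a useful strain look harmful.

Add 1 mg/mL Lucifer yellow with the yeasts and read the lower medium at the start and hourly for at least seven hours (425 nm excitation, 540 nm emission). A fluorescence gain reliably above dye-only control monolayers means leakage, while a smaller gain supports tightening.

Healthy monolayers leave little room for improvement, so also pilot hydrogen peroxide at about 0.5 to 5 mM to find a dose that halves TEER. For the main runs, pretreat triplicate inserts for about six hours with each strain's highest tolerated dose, wash, then challenge. Include untreated, challenge-only and L. rhamnosus GG controls, and finish with 4 kDa FITC-dextran flux on your plate reader. Rank the yeasts on that flux, since washing may leave some attached.

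Yeast catalase can simply destroy peroxide, so confirm hits against basolateral TNF-α plus IFN-γ. Freeze lysates as you go, and save qPCR for the best two or three strains.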